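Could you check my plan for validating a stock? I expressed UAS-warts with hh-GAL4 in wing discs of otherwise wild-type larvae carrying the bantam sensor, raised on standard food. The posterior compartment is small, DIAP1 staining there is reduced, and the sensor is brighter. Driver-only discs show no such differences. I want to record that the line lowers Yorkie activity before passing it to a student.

Go ahead and record that the line reduces Yorkie activity, after routine quantification of your images.

1. Outline comparable posterior and anterior regions of the pouch, using sections through intact epithelium and avoiding dying cells.
2. Subtract background and calculate a posterior-to-anterior ratio for each marker in each disc.
3. Compare those ratios with driver-only controls imaged at the same settings, treating each larva as a replicate. DIAP1 should be lower and the sensor higher, since a brighter sensor means less bantam activity.

These markers become doubtful when the experiment alters insulin or TOR signaling. Excess TOR activity can depress both without a detectable change in Yorkie, while TOR inhibition can produce nuclear, less phosphorylated Yorkie that binds and activates its targets poorly. Those experiments need transcriptional reporters and sometimes enhancer occupancy.

You expressed Warts, the Hippo pathway kinase that directly phosphorylates and inhibits Yorkie. DIAP1 and bantam are suitable readouts for that manipulation, and both moved as expected. The student can have the stock without further reporter crosses or ChIP.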